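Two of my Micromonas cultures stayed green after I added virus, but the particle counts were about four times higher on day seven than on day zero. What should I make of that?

You may have some virus production, but fourfold is weak evidence when one infected cell can release a hundred or more particles. I would consider these explanations, in order:

1. A minority of cells is producing virus while the rest grow. Resistant Micromonas can coexist with virus this way, and an early dip followed by regrowth is easily missed. Daily cell counts should reveal any dip.
2. The extra particles are bacteriophages, vesicles or debris, especially if the cultures contain bacteria. Compare your cytometry gate with an uninfected culture of the same age.
3. Infection is slow, as happens in dense, dim or nutrient-limited cultures. Use exponentially growing cells and watch for two weeks.

The most direct check is to titre the day zero and day seven samples, if you kept them unfixed, by tenfold endpoint dilution on a sensitive host. Use at least eight wells per dilution to resolve a change this small. Virus-specific qPCR is a good fallback.

Otherwise, repeat in triplicate with uninfected, virus-only and sensitive host controls, washing away free virus after a few hours so that new production stands out. A rising infectious titre confirms replication, while a flat one suggests background particles. Keep the green cultures, because cloning and rechallenging them will tell you whether you have resistant lines.

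If you are scoring host range and your strains grow in 0.15% agarose, also spot lysate dilutions on lawns before calling them resistant. The related Ostreococcus can clear on plates while staying green in liquid, though Micromonas may not behave the same way.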